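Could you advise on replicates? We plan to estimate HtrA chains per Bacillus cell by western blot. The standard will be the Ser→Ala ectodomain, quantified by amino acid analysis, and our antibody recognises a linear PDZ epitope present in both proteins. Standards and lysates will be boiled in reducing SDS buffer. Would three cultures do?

Unequal antibody recognition is the usual fear with a truncated standard, but yours retains the epitope. You are also letting an inactivated protein represent a working one, and such replacements can differ in unintended ways. In HtrA, this substitution can turn a monomeric preparation into a largely hexameric one, for unknown reasons, which is why resting states must come from the wild type.

To mislead you, though, that difference must survive into the measurement. Boiling in SDS separates the subunits, and amino acid analysis counts material however it is assembled. Six chains give the same signal whether they began together or apart.

Use the mutant as planned. Start with three independent cultures, load each in duplicate, and put a standard series spanning the samples on every blot.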